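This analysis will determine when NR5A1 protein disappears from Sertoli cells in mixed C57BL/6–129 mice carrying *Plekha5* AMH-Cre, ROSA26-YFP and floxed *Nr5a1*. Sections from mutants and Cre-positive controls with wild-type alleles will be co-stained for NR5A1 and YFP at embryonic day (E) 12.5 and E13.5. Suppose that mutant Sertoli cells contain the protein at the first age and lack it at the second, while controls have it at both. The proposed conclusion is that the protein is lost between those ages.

**Basis for interpretation.** Target staining misleads when it is used to argue that Cre has not yet acted. With this transgene and background, the reporter marks essentially all Sertoli cells by E12.5, while NR5A1 is still detectable. Laboratories differ in their results, so a pre-recombination baseline calls for a reporter check in the colony concerned. The present conclusion is about the protein itself, measured directly in our own mice at both ages. Earlier reporter activation does not alter it.

**Scoring.** For each embryo, we will record the fraction of Sertoli cells with nuclear NR5A1 and compare mutants with controls of the same age. Leydig and rete testis cells will be excluded because they retain the protein. Signal in control Sertoli cells at E13.5 will show that absence in mutants reflects neither failed staining nor normal development.

**Reporting.** No earlier collection is needed, since the two ages already bracket the event of interest. Given the pattern described, we will state that NR5A1 becomes undetectable in mutant Sertoli cells between E12.5 and E13.5.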